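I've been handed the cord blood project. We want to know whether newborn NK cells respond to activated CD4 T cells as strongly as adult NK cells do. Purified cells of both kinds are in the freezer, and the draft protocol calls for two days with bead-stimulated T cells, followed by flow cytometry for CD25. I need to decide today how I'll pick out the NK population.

I should stain each purified NK batch with CFSE before it meets the T cells, then count live, CFSE-positive singlets in every condition. I'll confirm CD56 but keep CD3-positive and CD4-dim events. NK cells can acquire CD3 from activated T cells and stain weakly for CD4, so requiring both to be negative could cost me a third or more, probably the very cells that made contact. Unequal losses could even resemble an age difference. The evidence covers few donors, so I'll measure what that gate would discard from cord and adult samples separately.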